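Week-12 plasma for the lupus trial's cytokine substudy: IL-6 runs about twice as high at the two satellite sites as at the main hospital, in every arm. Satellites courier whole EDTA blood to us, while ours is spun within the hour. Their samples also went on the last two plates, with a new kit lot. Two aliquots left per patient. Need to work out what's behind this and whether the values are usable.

My best bet is the kit lot or plates, with courier delay second, since IL-6 is fairly stable in EDTA blood unless it sits warm. Sicker satellite patients come third.

1. I'll first compare shared controls and standard curves across plates, then check transit times and disease activity.
2. Next I'll rerun about ten samples per site together on both lots, using one aliquot each. If the gap disappears within each lot, it's the assay.
3. If it persists, I'll split fresh patient blood, spinning immediately or after courier conditions. A rise means the satellites should spin and freeze locally.

A lot effect is fixable by bridging or rerunning on one lot with sites mixed. Delay isn't reliably correctable, but site-adjusted comparisons of log IL-6 between arms should hold, checked against main-hospital data alone.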